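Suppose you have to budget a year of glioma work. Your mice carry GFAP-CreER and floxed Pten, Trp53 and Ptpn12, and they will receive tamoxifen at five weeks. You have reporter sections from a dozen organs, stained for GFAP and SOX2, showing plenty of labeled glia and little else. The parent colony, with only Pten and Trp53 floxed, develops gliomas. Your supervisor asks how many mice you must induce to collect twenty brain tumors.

You would divide twenty by the fraction that develops glioma before needing euthanasia. So ask what else could end these animals' lives.

A GFAP-CreER driver can recombine in a few skin endothelial cells. Losing Pten and Trp53 produces no skin vascular lesions, so the parent colony gives you no warning. Remove Ptpn12 too, and those few cells can give nearly every mouse angiosarcoma. Your stains cannot identify them, and beside a vessel they pass for Schwann cells.

Go back to the blocks and add CD31, starting with head, limb and perianal skin. Include uninduced controls. Find the vessels first, then look for reporter in their lining, confirming with confocal stacks and nuclear ERG. Divide labeled endothelial cells by all endothelial cells scored. If you find none among N, your 95% upper bound is about 3/N, so excluding 0.1% takes 3,000 cells per site, spread across mice.

The evidence rests on one line, which is why you measure yours. If vessels are labeled, age a pilot group and watch for dark skin lesions before fixing that budget.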